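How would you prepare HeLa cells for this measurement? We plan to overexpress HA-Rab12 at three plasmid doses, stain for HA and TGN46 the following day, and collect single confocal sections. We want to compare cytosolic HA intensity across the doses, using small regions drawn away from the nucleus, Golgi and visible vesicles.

With a protein split between membranes and solution, immediate fixation captures the dissolved part too. That's a nuisance when it covers what you want to see. Golgi Rab12 can disappear behind it, whichever end is tagged, and a cold digitonin wash before fixing can bring it into view. Labs differ on this, so check your own pattern against TGN46 as you draw the regions.

In your experiment, though, the dissolved part is the signal, and extraction would pour it away. Use ordinary direct fixation: 4% paraformaldehyde for 15 minutes, a PBS wash, then 30 minutes in PBS with 2.5% serum, 0.1% Triton X-100 and 0.2 M glycine. Stain and image all three doses identically.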